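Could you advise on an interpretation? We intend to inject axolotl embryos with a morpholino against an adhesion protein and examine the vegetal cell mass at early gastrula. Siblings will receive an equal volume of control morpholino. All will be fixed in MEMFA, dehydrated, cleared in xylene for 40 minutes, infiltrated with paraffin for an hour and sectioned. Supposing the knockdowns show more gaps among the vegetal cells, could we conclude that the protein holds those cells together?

Injection damage is the obvious objection, but your controls receive the same needle and volume. What concerns me is that you are scoring holes in the densest part of the specimen, after a short exchange of liquids. Dense material may not give up one liquid in time to accept the next, and anything left poorly embedded can fall out during cutting.

In your embryos, the yolk may retain alcohol and so resist the wax. Holes made by the knife could then pass for spaces that existed in life. Controls help, but if the knockdown alters cell size or yolk packing, the two groups might also embed differently. You could end up crediting the protein with adhesion on the strength of a processing difference, so I would not yet draw that conclusion.

Yolky early Xenopus embryos are reported to section better with overnight xylene, despite its reputation for making tissue brittle. Slow exchange is only the probable reason, and in axolotl the benefit is a suspicion that you should test. Take spare embryos from both groups through an hour each of absolute ethanol and isopropanol. Clear half of each group for 40 minutes and half for 12–16 hours, then give them all one hour in wax at 65°C. Compare the fraction of intact sections per embryo. If overnight clearing does better, adopt it throughout, and score only gaps between whole cells in well-embedded yolk.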